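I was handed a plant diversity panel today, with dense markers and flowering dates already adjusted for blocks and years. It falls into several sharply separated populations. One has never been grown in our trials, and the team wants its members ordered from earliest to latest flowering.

My instinct is to correct for ancestry, but I am predicting into an unseen population. A fixed population term would discard contrasts that may reveal allele effects, and it usually worsens the internal ordering. Fixed principal components could occasionally scramble it. I will start with intercept-only genomic BLUP. Would shuffled folds warn me? They would not, because each population remains represented. Other groups' findings disagree, so I will hold out one whole population at a time, compare correlations within it, note the largest drops, and add terms only if they help reliably.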